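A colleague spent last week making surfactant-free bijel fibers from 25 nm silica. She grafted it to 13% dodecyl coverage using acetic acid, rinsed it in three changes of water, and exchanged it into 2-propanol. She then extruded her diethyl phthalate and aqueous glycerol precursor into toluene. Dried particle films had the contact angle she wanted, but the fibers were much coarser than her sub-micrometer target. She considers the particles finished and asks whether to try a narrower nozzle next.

Raise the washed particles to pH 8 while they are still in water, and leave the nozzle alone for now. Add 0.1 M NaOH gradually, using the meter reading as the endpoint and taking care not to overshoot, since silica dissolves above pH 10. Follow with two rounds of centrifugation and redispersion in 2-propanol, ending at 30–40 wt% solids, and recast with 16 wt% particles.

Three rinses leave enough acetic acid to hold the dispersion near pH 3. Silica carries the effect of that pH into the alcohol, and the more ionized particles obtained at pH 7–8 give domains around an order of magnitude smaller.

Her contact angle cannot show that the particles are ready, because it responds only weakly to pH. Nor should she keep the charge low to encourage adsorption, since that reasoning points the wrong way here.

The mechanism remains unproven, so she should cast at both pH 7 and pH 8 and measure pores from axis to surface. A fine rim alone can conceal a coarse interior.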